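Anyone delivering a protein to blood stem cells would assume that the empty carrier does nothing. Yet unloaded lipid-protein nanodisks can boost cell numbers by an unknown route, so a buffer control flatters the protein they are meant to carry.

Cytometrists may likewise trust a tube with antibodies omitted. But mast cells in marrow cultures bind even irrelevant antibodies, probably via granules, and pass for other lineages. Each control removes a whole material when only one of its properties is in question.

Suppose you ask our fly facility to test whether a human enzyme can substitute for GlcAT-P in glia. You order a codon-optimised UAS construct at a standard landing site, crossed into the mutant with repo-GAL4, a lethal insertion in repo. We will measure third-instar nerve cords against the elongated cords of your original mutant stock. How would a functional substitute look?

The original stock lacks carrier and cargo alike, so their effects will be summed. The driver is your nanodisk, except that it works against you: one copy can add almost half to this mutant's cord length, possibly by reducing repo function. A useful human enzyme might look no better than the stock and be declared inactive.

We therefore advise scoring every construct against homozygous mutants with one copy of the same driver chromosome and the same reporter. Measure that baseline afresh, since the evidence for its size is sparse. Include the fly gene too, as glial rescue itself is not established. A construct that works should give cords shorter than the driver-only mutants, with a confidence interval for the difference that excludes zero.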